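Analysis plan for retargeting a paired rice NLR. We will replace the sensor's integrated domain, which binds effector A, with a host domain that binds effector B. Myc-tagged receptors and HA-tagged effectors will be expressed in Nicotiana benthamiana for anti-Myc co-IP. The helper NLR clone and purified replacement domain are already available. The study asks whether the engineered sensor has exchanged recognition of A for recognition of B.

Because the chimera keeps most of A's natural receptor, A may co-precipitate even after a successful switch. Loss of its band will therefore not be required. From the first experiment, wild-type, chimeric and domain-deleted sensors will each be tested with A and B. The primary endpoint will be helper-dependent cell death through the chimera with B, and none with A or without effector. An A band will be classed as unproductive association elsewhere if it persists after deletion and A neither binds the purified replacement nor activates the chimera.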